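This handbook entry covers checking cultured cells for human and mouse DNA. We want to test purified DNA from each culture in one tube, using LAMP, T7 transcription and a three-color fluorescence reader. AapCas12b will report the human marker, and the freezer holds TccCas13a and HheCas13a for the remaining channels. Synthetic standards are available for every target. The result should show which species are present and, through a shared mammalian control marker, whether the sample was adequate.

1. Run abundant human standard alone in the intended mixture and watch the RNA channels. This step matters most, because activated AapCas12b can cut mixed-base RNA reporters and make a human culture appear to contain mouse cells. Blanks miss this because the enzyme stays inactive. Some laboratories see no interference, so let your test decide.

2. Test each activated enzyme against each reporter at working temperature, alongside no-target reactions, to identify what cuts what. For Cas12b, use about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer. Without crosstalk, TccCas13a may report mouse.

3. If crosstalk appears, pair AapCas12b with poly(T) DNA and assign mouse to HheCas13a with poly(U), which AapCas12b spares. Screen primers and guides and confirm a one-pot signal before committing, since HheCas13a sometimes gives none. BrCas12b and its engineered variant are no remedy, as both cut RNA.

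4. Give TccCas13a and the mixed-base reporter the mammalian control. If Cas12b lights this channel, human DNA must itself count as evidence of a valid sample. No signal anywhere means an invalid test. TccCas13a cuts poly(U) somewhat, so lower that reporter's concentration if the control leaks into the mouse channel.

5. Begin at 56 °C for one hour with 80 nM of each enzyme–guide complex, 4 µM DNA reporter, 1 µM poly(U) and 2 µM mixed-base reporter.

6. Run no target, each standard alone and every combination. Subtract the no-target background and divide by each channel's highest corrected signal to put the channels on one scale. Abundant human standard must leave the mouse channel at baseline. Change that reporter if a stray signal requires activated Cas12b and persists without Cas13a.

7. Rescreen after changing temperature, buffer or Cas12 enzyme, because evidence for this three-channel design is thin and poly(U) may not always survive. Validate crude lysates and trace mouse DNA in excess human DNA separately.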